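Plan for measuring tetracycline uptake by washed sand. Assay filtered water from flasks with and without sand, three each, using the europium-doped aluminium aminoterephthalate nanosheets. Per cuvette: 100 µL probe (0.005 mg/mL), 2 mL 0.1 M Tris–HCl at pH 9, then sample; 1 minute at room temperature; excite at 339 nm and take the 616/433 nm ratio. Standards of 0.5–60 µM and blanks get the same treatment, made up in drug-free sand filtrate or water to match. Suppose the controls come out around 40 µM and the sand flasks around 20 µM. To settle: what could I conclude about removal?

Tetracycline binds europium and sensitises its 616 nm emission while dimming the framework's 433 nm emission, so the ratio rises with concentration. Could one minute be too short for that signal to settle? Binding to accessible europium on thin, dispersed sheets should be fast. Even if it were slightly incomplete, standards and samples are read at the same interval, so the calibration already includes that. A few seconds of timing variation could not plausibly create a twofold difference between groups.

The buffer fixes the pH, and the matched standards account for anything the sand releases into the water. Both readings lie within the calibrated range. The sand-free flasks account for losses to glassware, filters and ordinary breakdown in solution, making them the right baseline.

Removal is therefore (40 − 20)/40. Provided the triplicates agree reasonably, the sand removed about 50% of the dissolved tetracycline under these conditions. That is about 20 µmol per litre, which can be multiplied by the liquid volume and divided by the sand mass to give apparent uptake per gram.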